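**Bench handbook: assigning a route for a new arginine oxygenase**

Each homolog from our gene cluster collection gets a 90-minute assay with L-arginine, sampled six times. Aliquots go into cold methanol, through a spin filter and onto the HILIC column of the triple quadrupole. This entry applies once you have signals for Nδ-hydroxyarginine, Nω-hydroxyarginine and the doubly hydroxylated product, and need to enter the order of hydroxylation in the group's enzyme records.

1. **Rerun the same filtrates after hours, a day and a week at room temperature.** Dihydroxyarginine can shed a hydroxyl unaided, so an apparent intermediate may be its breakdown product. Anything rising as it falls has a nonenzymatic source. Enzyme-free blanks miss this because they never make dihydroxyarginine.
2. **Compare against prompt first injections, made at a fixed delay.** Include an internal standard, so that evaporation and drift cannot imitate growth.
3. **Follow each isomer by fragments checked against standards.** A shared peak hides which one grew.
4. **Estimate the contribution to fresh samples, since slow decay may hardly matter.** Fit calibrated dihydroxy concentrations to D(t) = D₀exp(−kt), and set f to isomer gained per D lost. Breakdown supplies about f·k·∫D dt across incubation and handling. A clear surplus suggests another source, though quenching may change the rate.
5. **Feed each isomer to the enzyme and examine early samples.** Breakdown products should trail dihydroxyarginine. Evidence for this reversion is sparse, and aging alone cannot exclude direct formation.
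6. **Record suspected breakdown with a dashed arrow.** This keeps it distinct from demonstrated enzyme activity.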